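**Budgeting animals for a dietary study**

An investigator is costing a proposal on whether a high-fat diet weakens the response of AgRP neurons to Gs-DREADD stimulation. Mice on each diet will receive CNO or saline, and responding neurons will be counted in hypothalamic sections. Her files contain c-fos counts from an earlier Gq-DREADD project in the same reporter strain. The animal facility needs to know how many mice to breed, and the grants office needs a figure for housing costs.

The budget depends above all on what counts as a responding neuron. The archived counts would suggest a large effect and a cheap experiment, but they describe another pathway. In AgRP neurons, Gq induces c-fos without an evident rise in phosphorylated CREB (pCREB), whereas Gs can raise pCREB and stimulate days of eating with no evident c-fos. Borrowing the Gq effect could overstate the response by tens of percentage points and leave nothing for the diet to weaken.

First, define the outcome for each mouse as the percentage of reporter-labelled neurons that contain pCREB. Treat c-fos as secondary, with an expected difference near zero and no role in exclusions.

Second, fund a pilot. Collect brains two hours after saline or 1 mg/kg intraperitoneal CNO, using fed mice early in the light phase, since fasting increases pCREB. Verify expression with an antibody to the receptor's tag. Measure both markers on both diets, because the evidence for their separation is modest and may not extend to every condition.

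Third, estimate the pCREB difference, Δ, and between-mouse standard deviation, σ. Comparing CNO with saline takes about 16(σ/Δ)² + 1 mice per group for 80% power at two-sided α = 0.05. For illustration, assuming Δ = 20 points and σ = 10 gives five.

Fourth, size the dietary comparison. It is a difference between two differences, so its variance doubles and each group needs about 32(σ/D)² + 1 mice, where D is the loss of response worth detecting. Detecting a halving in this illustration means D = 10, or 33 mice in each of four groups.

Finally, add reporter-only mice given CNO, mice fasted for 20 hours to check pCREB staining, and Gq mice to check c-fos staining. Allow for genotype yield and surgical losses, then convert the total into cage-days.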